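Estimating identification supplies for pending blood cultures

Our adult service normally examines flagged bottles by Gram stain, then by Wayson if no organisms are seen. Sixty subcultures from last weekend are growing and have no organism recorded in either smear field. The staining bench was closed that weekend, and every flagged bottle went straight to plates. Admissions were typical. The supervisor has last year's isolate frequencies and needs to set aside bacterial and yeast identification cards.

Stains miss some organism groups much more often than others. When bottles have been examined and found negative by both Gram and Wayson, their growth can therefore be rich in yeasts, and forecasting it requires a miss rate for each group. These bottles were never stained, and they include all of the weekend's growth. Nothing removed the easily seen organisms, so the ordinary isolate mix applies.

1. Take each group's fraction of all last year's blood isolates, because the weekend's cultures came from the same patient population.
2. Multiply each fraction by 60 to estimate demand. Apply no adjustment for stain performance, since microscopy played no part in selecting these cultures.
3. Set aside the corresponding cards with a few spares of each type, because small batches fluctuate and some cultures will be mixed.
4. Gram stain the colonies before loading cards, since the estimate guides stock levels and cannot classify an individual isolate.
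5. Mark the bottle smears as not performed, so that later audits do not count them as misses.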